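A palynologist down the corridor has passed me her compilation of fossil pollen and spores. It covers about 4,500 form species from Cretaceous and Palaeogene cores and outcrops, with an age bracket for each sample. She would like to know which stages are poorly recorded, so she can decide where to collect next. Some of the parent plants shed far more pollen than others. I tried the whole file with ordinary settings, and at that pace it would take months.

Gibbs sampling in PyRate should solve the speed problem. My instinct is also to add -mG, letting preservation vary among lineages according to a Gamma distribution. But that pairing can mix so poorly that each run looks finished while giving very different preservation rates from the next. One convincing trace could send her to the wrong rocks. The warning comes from large marine datasets, and I don't know how often pollen would suffer.

So -mG stays off, which should make Gibbs practically interchangeable with Metropolis-Hastings. I can test that by plotting one sampler's rates and times against the other's for a few hundred species.

For the full file, I want ten replicates with ages redrawn per sample, a model checked by -PPmodeltest, stage-boundary shifts and -pP 1.5 0. I'll start at 10 million iterations, remove 10%, and require effective sample sizes over 200. Most importantly, I'll compare the replicates in every stage before averaging. If they clash, independent runs on fixed ages will help separate dating from mixing.

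She should know that these rates ignore differences between prolific and sparse pollen producers.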